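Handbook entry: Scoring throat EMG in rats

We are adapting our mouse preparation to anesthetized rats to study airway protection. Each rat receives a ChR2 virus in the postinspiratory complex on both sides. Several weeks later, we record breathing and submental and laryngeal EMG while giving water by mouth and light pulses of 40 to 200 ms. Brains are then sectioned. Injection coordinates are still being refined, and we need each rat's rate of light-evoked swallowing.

1. Measure water swallows first, because they define that rat's normal timing. Laryngeal peak time minus submental peak time should be positive.
2. Compute this lag for every light response involving both muscles. Sparse, uneven expression can activate both in reversed order, so two bursts do not prove a swallow.
3. Regress burst duration on pulse duration within each rat and response pattern. A swallow runs its own course, whereas its imitation follows the light.
4. Score a swallow when lag is positive, activity outlasts short pulses, and slope is near zero.
5. Score an atypical mixed response when both channels burst, lag is negative, and activity stays within the pulse and lengthens with it. Calling this swallowing inflates the rate, and calling it laryngeal activation hides the abnormality.
6. Label the rest as mainly laryngeal activation or no response, flagging doubtful trials.
7. Count transfected cells per side, blind to the EMG, and report atypical rats separately. The reversed pattern rests on limited mouse evidence, so check whether it accompanies poor expression in rats.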